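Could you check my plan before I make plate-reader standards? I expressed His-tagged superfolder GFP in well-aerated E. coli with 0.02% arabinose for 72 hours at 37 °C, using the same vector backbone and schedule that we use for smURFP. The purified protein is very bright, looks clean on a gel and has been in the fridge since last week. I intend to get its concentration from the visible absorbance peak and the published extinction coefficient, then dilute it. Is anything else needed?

Your plan is sound. Strong induction is a concern for proteins such as smURFP, which must acquire biliverdin and can end up mostly empty, probably because the supply falls behind. Superfolder GFP builds its chromophore from its own residues, needing only oxygen and time, and yours has had both. You have no reason to lower the arabinose or add pigment. Blank against the buffer, read the peak near 485 nm, and calculate concentration as absorbance divided by the product of extinction coefficient and path length. Then make your dilutions at constant pH.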